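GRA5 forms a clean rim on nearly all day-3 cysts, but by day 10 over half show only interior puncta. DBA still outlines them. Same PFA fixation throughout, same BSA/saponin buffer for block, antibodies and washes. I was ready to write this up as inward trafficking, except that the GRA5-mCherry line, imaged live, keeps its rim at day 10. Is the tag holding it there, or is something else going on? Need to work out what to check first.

My best bet is that I'm losing the rim during staining. The comparison changes both the tag and the processing, so it doesn't yet implicate the tag. GRA5 is a small membrane protein, PFA fixes membranes poorly, and my samples sit in saponin from block to final wash. Cysts become more detergent-sensitive as they mature, so even 0.01% saponin throughout can spare GRA5 at day 3 and strip it at day 10. The puncta could be displaced or newly accessible protein. DBA binds wall glycans, so it doesn't show that the membrane survived.

First I'll take the mCherry line at days 3 and 10 and image the same cysts live, after PFA, after the saponin block and after the full stain, keeping settings constant and using a far-red secondary for GRA5. A fixed well kept in detergent-free buffer will control for time and bleaching.

If the mCherry rim disappears in saponin, it's extraction. I'll then permeabilize once with 0.01% saponin for 10 minutes, leave detergent out of everything afterwards and keep the primary to an hour. That pulse can leave day-3 walls unstained by DBA, so I'll find cysts by phase and a bradyzoite marker, and keep continuous-saponin coverslips at each age for the wall. I'll also try 4% PFA with 0.05% glutaraldehyde, quenched with fresh borohydride to limit autofluorescence, though it may not prevent extraction. If the rim goes at fixation itself, that stronger fix is the first thing to try.

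If mCherry stays at the rim but the antibody misses it, the epitope is probably masked in the mature wall. Simple failure to penetrate is less likely, since the interior stains. I'd compare cold methanol and an antibody against another part of GRA5. Triton strips the mature GRA5 rim, so I'd use it only as an extraction control.

Only if the tagged line keeps an antibody-positive rim while the parental line loses it in parallel, even with the pulse, does the tag become the main suspect. Then I'd check whether the fusion is overexpressed and try a small tag at the endogenous locus, with immuno-EM on parental cysts as the fallback.

The trafficking write-up waits. Even if the loss is real, I'd need a pulse-chase to show that rim protein moves inward.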